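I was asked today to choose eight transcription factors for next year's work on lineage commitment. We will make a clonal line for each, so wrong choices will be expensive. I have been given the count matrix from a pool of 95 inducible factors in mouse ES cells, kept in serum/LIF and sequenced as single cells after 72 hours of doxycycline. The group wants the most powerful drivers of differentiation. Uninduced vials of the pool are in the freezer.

Before ranking anything, I need to ask which cells were left to be sequenced. The most powerful drivers rewrite expression in 12–24 hours, and their cells then proliferate poorly and die more while the rest keep growing. At 72 hours, some could be too rare to score. Picking from this matrix alone could commit us to eight milder factors whose cells simply lasted.

So I will thaw a vial, induce, and collect at about 24 hours. I'll drop the library factors' own genes, take about 50 principal components, and standardize each cell's distance from the control centroid against the controls' distances. Candidates must differ from controls by Mann–Whitney test at adjusted P < 0.01. I'll repeat that with pluripotency and lineage gene sets, checking separately that the former fall and the latter rise.

The old matrix can contribute slower candidates. Anything strong early but scarce later stays on my shortlist and gets retested alone. An early response won't prove commitment, so the finalists also need doxycycline withdrawal and a day 7 profile.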